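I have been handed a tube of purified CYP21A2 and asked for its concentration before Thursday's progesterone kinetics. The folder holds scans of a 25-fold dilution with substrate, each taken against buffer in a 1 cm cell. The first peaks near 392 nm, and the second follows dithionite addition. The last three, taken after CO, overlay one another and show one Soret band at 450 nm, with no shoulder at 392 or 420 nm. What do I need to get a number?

The CO difference calculation only counts heme that has been reduced, so I should first ask whether any was left behind. That is a real concern with CYP11B1, which dithionite reduces only in part even when substrate is saturating. Its difference spectrum can look finished while a ferric band remains near 392 nm in the absolute spectrum. For that enzyme I would swap the substrate for 5 mM Cymal-5, or work from the substrate-bound ferric peak.

My scans were taken against buffer, so they would reveal such a leftover band, and it is gone. The matching final traces also tell me that the complex held steady, and I see no sign of P420. This sample converted fully, and the ordinary calculation applies.

I will subtract the dithionite-only scan from a final CO scan, take ΔA450 − ΔA490, divide by 0.091 and multiply by 25. That gives the stock in µM, which I can use for Thursday's turnover numbers without spending any more protein.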